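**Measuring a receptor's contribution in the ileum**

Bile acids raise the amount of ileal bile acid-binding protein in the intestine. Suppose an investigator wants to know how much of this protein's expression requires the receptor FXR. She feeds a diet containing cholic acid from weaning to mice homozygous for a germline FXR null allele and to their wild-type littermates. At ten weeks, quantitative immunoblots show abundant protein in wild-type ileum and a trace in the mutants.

Residual signal is ambiguous when a diet induces its target before the receptor is removed, because earlier expression may survive for weeks. That situation calls for withholding the ligand, deleting the receptor, and then refeeding. These mutants, however, have lacked FXR since conception, so their ileum holds nothing left over from earlier FXR activity.

Compare the genotypes directly on the existing diet. After subtracting background and normalizing for loading, calculate the dependent fraction as 1 − (mutant mean / wild-type mean). Provided the band is specific, the trace represents expression without FXR.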